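Dear student,

How do you know where an inhibitor's effects stop?

Plant physiologists give leaves streptomycin to halt protein synthesis in chloroplasts. Yet it also slows the removal of a protective pigment, by an enzyme made outside the chloroplast. Possibly that enzyme responds to the stalled repair of the photosynthetic machinery.

Embryologists inject sea urchin eggs with Smad6 mRNA to silence a signal called BMP. Slightly too much also suppresses responses to another signal, Nodal, probably through related machinery, and the embryo changes more than BMP loss can explain.

Both treatments alter two processes while the experimenter names one. Now consider your project.

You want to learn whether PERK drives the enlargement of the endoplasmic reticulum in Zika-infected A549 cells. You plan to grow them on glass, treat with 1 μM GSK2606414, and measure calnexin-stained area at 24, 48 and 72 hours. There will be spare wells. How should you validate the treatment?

You too are reading one pathway's role from one treatment, so anything else it disturbs gets counted in. Your counterpart to Nodal is IRE1α, another stress sensor, which can promote membrane expansion. Weakening it could make PERK look too important.

Here, GSK2606414 partly reduces IRE1α phosphorylation at 48 and 72 hours, although it spares it at 24. Nobody knows why. The embryologist can escape by lowering the dose, but titration hasn't separated these two effects.

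Use your spare wells for mock and infected lysates, with and without drug, at every imaging time. Blot PERK, phospho-IRE1α and total IRE1α. Don't substitute ATF4 or spliced XBP1, which fade even while the sensors stay phosphorylated. If IRE1α's phosphorylated-to-total ratio falls, report both sensors as affected and repeat the imaging after depleting PERK.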